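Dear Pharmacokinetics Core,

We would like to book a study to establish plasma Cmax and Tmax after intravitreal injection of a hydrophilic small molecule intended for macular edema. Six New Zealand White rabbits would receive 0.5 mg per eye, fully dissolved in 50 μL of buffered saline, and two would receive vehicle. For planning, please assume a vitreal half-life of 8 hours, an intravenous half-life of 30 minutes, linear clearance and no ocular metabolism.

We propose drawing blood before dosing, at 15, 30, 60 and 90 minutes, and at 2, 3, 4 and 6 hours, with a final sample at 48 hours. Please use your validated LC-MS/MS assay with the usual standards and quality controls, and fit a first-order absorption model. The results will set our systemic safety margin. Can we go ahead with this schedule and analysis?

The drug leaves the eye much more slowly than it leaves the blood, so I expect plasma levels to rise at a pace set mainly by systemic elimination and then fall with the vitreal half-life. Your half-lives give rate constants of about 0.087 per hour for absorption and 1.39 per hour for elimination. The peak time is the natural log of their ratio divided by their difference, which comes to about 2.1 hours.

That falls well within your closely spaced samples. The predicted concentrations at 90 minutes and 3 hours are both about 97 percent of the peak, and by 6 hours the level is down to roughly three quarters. But does drug enter the blood as soon as it leaves the vitreous? Those figures assume so, yet the vitreal half-life measures only departure. A hydrophilic molecule may pass through aqueous humor and ocular tissues first, and neither half-life tells us how long that takes. If that stage were as slow as vitreal elimination, plasma would peak at about 12 hours, inside your gap between 6 and 48 hours. You would then miss Tmax, and the highest measured concentration could overstate your safety margin. Peak timing differs across drugs and laboratories, so both early and late peaks need checking.

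Please revise the schedule before booking. Keep the predose, 30 minute and 1, 2, 4, 6 and 48 hour samples, and replace the others with draws at 8, 12, 18, 24 and 36 hours. We will fit models with and without an ocular transit compartment, holding the vitreal and intravenous rates fixed, and compare how they describe the rise and peak. Base the safety margin on the observed Cmax.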